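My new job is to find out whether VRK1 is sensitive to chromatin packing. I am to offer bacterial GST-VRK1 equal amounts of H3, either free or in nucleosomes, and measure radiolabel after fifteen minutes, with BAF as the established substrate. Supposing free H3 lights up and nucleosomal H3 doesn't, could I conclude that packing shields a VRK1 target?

That would mean inferring a natural protein's preferences from a single engineered version. Added bulk can change what a molecule meets, even when it seems to work well. I'm reminded of split fluorescent tags in leaves: exchange the two pieces between partner proteins and they still glow, but an entire organelle can drop out of the picture, possibly because a targeting signal gets covered.

A strong BAF band would be my equivalent of that glow, showing activity without vouching for specificity. The analogy doesn't give me a direction, but for this fusion the known error is extra H3 labelling, of unexplained origin. I could end up describing how chromatin regulates a reaction that GST made possible.

Since the fusion can label H3 when plain VRK1 shows none, neither a dead mutant nor other people's GST results would justify the word "target". I'll cut the tag off half my stock, remove it and the protease, and mock-treat the remainder. Each gets free H3, nucleosomes and BAF, at equal enzyme molarity in the linear range. I'll discuss shielding only if free H3 labelling, relative to BAF, persists without GST.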